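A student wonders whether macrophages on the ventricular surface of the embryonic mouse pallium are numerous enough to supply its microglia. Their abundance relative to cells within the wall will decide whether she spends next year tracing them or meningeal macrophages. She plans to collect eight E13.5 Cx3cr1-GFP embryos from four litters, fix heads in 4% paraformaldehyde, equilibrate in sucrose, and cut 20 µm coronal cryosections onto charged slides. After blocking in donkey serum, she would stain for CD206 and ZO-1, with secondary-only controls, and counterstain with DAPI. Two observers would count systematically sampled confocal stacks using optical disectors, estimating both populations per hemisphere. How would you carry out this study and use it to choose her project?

The two populations may not survive processing equally well. Cells within the wall are held by surrounding tissue, whereas ventricular macrophages sit loosely on a surface facing fluid. Fixing whole heads helps preserve them, but once a cryosection thaws and its embedding medium dissolves, cells with little attachment can wash away. Charged slides offer only partial protection. The ZO-1 border could look intact, the secondary-only controls clean and both observers in agreement, while the surface count was substantially too low. Optical disectors cannot correct for missing cells, and this bias would push her toward the meninges.

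Cell identity worries me less. CD206 also marks meningeal and perivascular macrophages, but GFP, ZO-1 and position should separate the compartments and distinguish the pallial surface from choroid plexus. Macrophages may lose CD206 after entering the wall, but GFP will still reveal them, so that does not undermine the census.

The inference from abundance is a more serious problem. A small surface pool that is continually replenished could supply many microglia, especially if the entrants divide. By E13.5, it might even be small because many cells have already entered. Conversely, a large pool might never cross. Even a perfect count therefore cannot select the source, particularly without comparable information about the meningeal route.

I would keep the census with two changes. First, she should check surface counts against a few littermate heads cleared and imaged with the ventricles unopened, and use that preparation if sections show a deficit. Second, she should base the project choice on a short pilot of entry, live imaging GFP cells at both surfaces around E12.5 to E13.5 with the ventricle and meninges kept as intact as possible. I consider selective cell loss a real risk of uncertain size, and I am confident that a low count alone would be unsafe grounds for abandoning ventricular macrophages.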